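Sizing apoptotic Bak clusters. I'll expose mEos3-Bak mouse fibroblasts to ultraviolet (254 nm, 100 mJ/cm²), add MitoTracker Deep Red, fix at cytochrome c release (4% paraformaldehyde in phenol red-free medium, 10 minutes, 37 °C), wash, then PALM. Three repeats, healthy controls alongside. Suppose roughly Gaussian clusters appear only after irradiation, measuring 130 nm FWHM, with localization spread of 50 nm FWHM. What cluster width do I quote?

What we measure is the real cluster profile blurred by localization error. Both are roughly Gaussian, so their variances add, and because both widths are given as FWHM, we can subtract their squares directly.

Before doing that, we should ask whether paraformaldehyde could have made or reshaped the clusters. Our healthy cells receive the same fixative and show none, which argues against fixation alone gathering Bak. An effect confined to activated Bak is conceivable, but activated Bak already forms stable membrane oligomers, and formaldehyde links neighbours over molecular distances. To alter our answer materially, it would have to shift the distribution by tens of nanometres. A ten-minute fix can leave some membrane proteins mobile, but large assemblies are the least likely to move, and we add no antibodies that could patch them together.

Could MitoTracker add false localizations? Its emission lies well to the red of converted mEos3, so ordinary filters should reject it, and leakage would tend to outline the healthy mitochondria too. It is a poor explanation for compact clusters that appear only after irradiation.

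So we write √(130² − 50²) = √14,400 = 120 nm. We quote a cluster width of about 120 nm FWHM, corrected for localization spread, for mEos3-Bak in fixed apoptotic cells, and give the measured 130 nm and the 50 nm spread alongside it.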